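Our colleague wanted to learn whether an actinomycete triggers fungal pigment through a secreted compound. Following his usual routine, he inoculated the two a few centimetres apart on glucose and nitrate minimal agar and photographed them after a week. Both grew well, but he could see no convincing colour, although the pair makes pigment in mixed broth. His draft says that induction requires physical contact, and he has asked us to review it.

These plates cannot support that claim. Minimal agar, despite its name, feeds a fungus well enough to form dense mycelium, where an induced colour can be almost invisible. Each cell may simply receive too small a dose, which would look just like a need for contact.

He should repeat the work with the fungus growing thinly. That means a base of salts agar without added carbon or nitrogen, with each organism inoculated on its own inset 15 mm plug of suitable medium. He should set several distances and inspect the sparse hyphae over about seven days. Colour on the near side before contact, with none on the far side, would point to diffusion. A repeat with the bacterium inside dialysis tubing would exclude buried hyphae, and LC-MS would confirm the products.

He should resist adding nutrients to guard against starvation pigment, since that restores the dense growth. A fungus-only plate answers that concern. The benefit of this design has not been quantified or established across species, so he should keep his original medium as a comparison.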